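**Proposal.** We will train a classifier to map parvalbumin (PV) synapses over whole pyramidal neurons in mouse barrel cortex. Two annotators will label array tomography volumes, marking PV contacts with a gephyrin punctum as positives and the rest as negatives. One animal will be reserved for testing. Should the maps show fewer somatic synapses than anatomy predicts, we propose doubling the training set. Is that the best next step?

**Review.** The labels rest on an all-or-nothing test that nothing else verifies. Such tests consistently exclude true examples in which the chosen signal is faint. Mass spectrometrists meet this when a peak filter retains major ions but drops weak related ones, leaving detection apparently healthy while identification fails.

Your faint class is disproportionately somatic. Gephyrin cannot be detected at a fifth to a third of PV synapses on the soma, compared with about a tenth on dendrites. More examples would teach the classifier that bias more thoroughly, and your test animal would share it.

Please relabel instead, preferably before training. Positives should be PV contacts containing synapsin and lying within 0.15 µm of GABA-A receptor α1 on the target cell, whatever their gephyrin signal. As α1 coverage is unmeasured, build a test subset identified independently, ideally by electron microscopy, and report false negatives separately for soma and dendrites.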